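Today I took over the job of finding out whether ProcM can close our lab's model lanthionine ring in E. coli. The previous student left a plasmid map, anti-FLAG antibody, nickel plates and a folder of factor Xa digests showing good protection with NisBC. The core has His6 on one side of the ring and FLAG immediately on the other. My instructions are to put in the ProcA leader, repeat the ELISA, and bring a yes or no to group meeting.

Signal survives digestion when a thioether bridges the cut, and that requires the enzyme to have accepted this particular core, tags included. Those old digests speak only for NisBC. ProcM, broad as its tastes are, could balk at FLAG's dense charge even with its own leader, giving me a misleading no. So I'll reconsider the tags along with the enzyme and clone a more neutral HA version too. Since the case for HA is limited, I'll digest both versions beside enzyme-free controls. If only HA is protected, my answer is yes, provided we change tags.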